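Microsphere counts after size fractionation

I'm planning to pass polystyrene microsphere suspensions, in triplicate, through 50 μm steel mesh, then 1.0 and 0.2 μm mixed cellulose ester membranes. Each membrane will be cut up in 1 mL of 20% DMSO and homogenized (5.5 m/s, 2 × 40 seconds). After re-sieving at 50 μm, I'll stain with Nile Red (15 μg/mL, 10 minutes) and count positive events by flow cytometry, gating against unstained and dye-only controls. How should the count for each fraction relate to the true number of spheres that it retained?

Homogenizing releases spheres, but it also grinds up the membrane, which will not dissolve in 20% DMSO. Many fragments will pass the 50 μm sieve and overlap the spheres in scatter. Nile Red is not specific for polystyrene and also stains cellulose esters. Just one milligram of membrane reduced to pieces a few micrometres across would give very roughly tens of millions of particles. Neither control accounts for these, because the unstained sample lacks dye and the dye-only sample lacks membrane.

Some spheres will also remain trapped and be lost, but there is no reason for the errors to cancel. Process clean membranes identically to measure the background, and spike others with known sphere numbers to measure recovery. If the populations overlap, use distinctly fluorescent spheres or rinse them off intact track-etched filters.

As planned, both membrane fractions will probably be overcounted, possibly by orders of magnitude at low sphere loads, and their counts need not be proportional to the number of spheres retained.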